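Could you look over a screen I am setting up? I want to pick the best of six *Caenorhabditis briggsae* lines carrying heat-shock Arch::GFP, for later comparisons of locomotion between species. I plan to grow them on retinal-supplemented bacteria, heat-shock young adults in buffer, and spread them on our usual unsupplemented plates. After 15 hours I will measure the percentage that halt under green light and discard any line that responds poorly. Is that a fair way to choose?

Light-induced paralysis depends on retinal being available after Arch is made. In *C. elegans*, withdrawal within 3 hours of heat shock leaves no response, whereas continued feeding lets about nine in ten animals halt. Whether or not rapid loss of free retinal explains this, the practical consequence is the same. Your species may differ, but you risk discarding six good lines, and bright GFP would not show which ones can work.

I would proceed as follows.

1. Move the worms from the buffer onto bacteria containing 500 µM retinal, a reasonable starting dose borrowed from *C. elegans*.
2. Score at 15 hours and again at 24. The *C. elegans* response needs about 12 hours to develop fully, and yours could be slower.
3. If you want unsupplemented plates for later work, induce one batch of your best line and compare continuous retinal, no retinal and your proposed schedule, using about 15 adults each at the intended assay time.
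4. If your schedule does worse, try feeding those animals retinal for 3 hours and retesting.

For the screen itself, keep all six lines on retinal and rank them under that condition.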